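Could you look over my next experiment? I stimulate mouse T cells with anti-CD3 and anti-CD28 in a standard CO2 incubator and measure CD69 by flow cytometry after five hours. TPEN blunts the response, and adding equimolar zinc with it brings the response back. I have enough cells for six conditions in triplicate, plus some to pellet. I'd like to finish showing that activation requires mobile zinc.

Give two of those conditions to copper. In an aerated incubator, TPEN can strip even tightly bound Cu(I), because oxygen traps the captured metal as Cu(II). Zinc-loaded TPEN cannot do this effectively, so your rescue fits either metal.

1. Pilot doses for viability, including the loaded compounds.
2. Run vehicle, TPEN, the cell-permeant Cu(I)-selective chelator PSP-2, and PSP-2 preloaded with equimolar Cu(I) side by side. Do not substitute an impermeant copper chelator.
3. Use the last two slots for another PSP-2 dose and zinc-loaded TPEN. The latter shows only whether empty chelator is needed.
4. Measure copper, zinc, manganese and iron in the pellets by inductively coupled plasma mass spectrometry.

If PSP-2 blunts CD69 and copper loading cancels that, copper is implicated and TPEN's effect cannot be credited to zinc. If PSP-2 demonstrably lowers copper yet spares CD69, zinc is a better candidate, though manganese and iron remain possible. Confirm it by zinc imaging or transporter manipulation. Activity of the loaded compounds would point to effects unrelated to metal removal.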